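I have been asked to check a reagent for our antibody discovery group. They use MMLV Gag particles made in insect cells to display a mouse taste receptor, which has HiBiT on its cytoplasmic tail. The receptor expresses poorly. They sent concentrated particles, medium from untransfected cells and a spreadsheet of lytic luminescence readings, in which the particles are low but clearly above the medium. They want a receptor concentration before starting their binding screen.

What would these particles read if the receptor had no tag? Nothing in the box can tell me, because the medium contains no Gag particles. Untagged MMLV particles bearing VSV-G can give signal in the lytic assay while medium and buffer stay dark. The cause is unsettled, and I do not know whether insect-derived particles without that envelope do the same. With a receptor this scarce, I could be assigning a concentration to pure background, so I have to measure it.

My main request is therefore about three independent preparations with the untagged receptor, grown beside fresh tagged material and concentrated in exactly the same way. Three wells from one tube would only tell me about my pipetting.

Yields will differ, so I will run a p30 ELISA on everything. Then I will set up a single plate holding buffer, standards and each preparation at full, one-tenth and one-hundredth strength.

After taking off the buffer value, I will keep the points in the linear range and calculate S = T − U × (Pt/Pu). T and U are my tagged and untagged readings, and Pt and Pu are the corresponding capsid inputs. If a control well holds half as much capsid as the sample, for instance, I double its reading. I will use the average of the scaled controls for the subtraction.

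My cutoff is three standard deviations of those scaled control preparations. If S clears it, S goes onto the standard curve. If it falls short, I will write "receptor undetected above particle background," however tidy the dilution series looks, since background would dilute tidily too.

A narrow pass will need a receptor immunoblot. If the group also wants to say that the receptor is incorporated into particles, I will fractionate the material, with the untagged version going through the same separation.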